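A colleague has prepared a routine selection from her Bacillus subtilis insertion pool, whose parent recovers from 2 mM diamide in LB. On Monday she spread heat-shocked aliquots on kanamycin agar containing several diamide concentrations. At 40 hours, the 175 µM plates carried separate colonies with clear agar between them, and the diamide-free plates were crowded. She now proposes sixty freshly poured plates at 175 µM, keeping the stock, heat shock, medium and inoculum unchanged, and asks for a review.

Go ahead at 175 µM. The usual reason to question a diamide plate recipe is that its concentration came from a liquid growth curve. Cells in broth probably exhaust the compound together, whereas a single cell on agar faces a continuing supply. Borrowing the broth dose can thus overshoot about tenfold and leave every plate bare. Her concentration came from colony growth on agar under the very conditions she will use, so that concern does not apply. She needs neither a further reduction nor another pilot. She should measure the stock carefully, since halving a good plate dose can admit satellites and doubling it can prevent growth.

The rest is routine. She can calculate cells screened as antibiotic-resistant CFU/mL × mL per plate × 60, treating this as an upper bound on independent insertions. She should pick at 16, 24 and 40 hours onto kanamycin agar without diamide, then stop, because longer incubation invites spontaneous mutants. Every pick should be compared with the parent in broth at 2 mM before any insertion is mapped.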